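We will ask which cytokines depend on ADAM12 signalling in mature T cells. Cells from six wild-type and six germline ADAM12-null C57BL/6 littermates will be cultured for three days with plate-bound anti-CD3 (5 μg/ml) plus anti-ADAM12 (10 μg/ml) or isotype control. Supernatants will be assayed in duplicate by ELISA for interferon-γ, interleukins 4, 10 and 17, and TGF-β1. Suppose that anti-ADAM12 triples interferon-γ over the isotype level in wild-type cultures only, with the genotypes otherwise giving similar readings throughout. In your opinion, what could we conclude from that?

Reading a germline knockout as a test of mature-cell signalling assumes that the cells developed normally. If yours had not, they might fail to respond for reasons unrelated to ADAM12 engagement. However, that defect would have to abolish the antibody response while sparing anti-CD3-driven output of the cytokines you measure, which is unlikely. Your tripling also comes from an acute comparison within wild-type cells, so development in the knockout cannot explain it.

The ELISAs carry their own assumption. They are calibrated on free, purified cytokine, and reading them as secretion requires that the protein be accessible and come from your cells. That holds well for interferon-γ and the interleukins, but less well for TGF-β1. It is mostly latent and needs acid activation, which also releases cross-reacting bovine TGF-β1 if your medium contains serum. With 10% serum, that background is roughly a nanogram per millilitre, enough to hide a modest T-cell contribution. Include a medium-only blank, or use serum-free cultures for that measurement. This does not affect your interferon-γ result.

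You could conclude that antibody engagement of ADAM12 enhances anti-CD3-induced interferon-γ output, with the null cells providing good evidence that the antibody acts on target. The similar isotype readings suggest that ADAM12 is not required for the baseline response. The other cytokines show no detectable effect under these conditions, with TGF-β1 the weakest negative. The pattern is Th1-like, though supernatants cannot distinguish more producing cells from more output per cell.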